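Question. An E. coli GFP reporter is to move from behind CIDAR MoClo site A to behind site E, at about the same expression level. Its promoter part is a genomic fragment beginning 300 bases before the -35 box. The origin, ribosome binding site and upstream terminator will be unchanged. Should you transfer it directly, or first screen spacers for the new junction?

Model answer. The move alters DNA bordering a regulatory part, which can change its output if the protein reading the part touches that border. With minimal promoters, the four-base scar lies just upstream of the -35 box. Polymerase contact there probably explains why J23100 falls about 12.5-fold from A to E.

This requires a scar within the enzyme's reach. Here it is 300 bases away, well beyond the few tens of bases that polymerase contacts upstream, and all of that contacted DNA travels with the promoter. A spacer would only add to an ample separation. Transfer the unit directly, confirm its sequence, and measure it as usual.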